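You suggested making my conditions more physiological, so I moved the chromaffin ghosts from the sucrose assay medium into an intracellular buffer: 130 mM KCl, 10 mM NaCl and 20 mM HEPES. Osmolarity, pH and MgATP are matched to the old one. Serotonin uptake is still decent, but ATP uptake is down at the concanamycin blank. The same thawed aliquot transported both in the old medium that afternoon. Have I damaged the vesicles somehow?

Your vesicles are very probably fine. The likely culprit is the 140 mM chloride, which my suggestion should have warned against. A little chloride stimulates ATP uptake, but this much shuts it down, even though much of the membrane potential that drives it remains. Serotonin uptake survives because chloride favours the pH gradient that supports it.

Replace most of the chloride with potassium gluconate or glutamate. The chloride optimum rises with ATP, so titrate around 5 mM for 1 mM ATP, or 10 to 20 mM for 4 to 8 mM ATP, counting any from MgCl2. Run that beside the sucrose and KCl media, each with its own concanamycin blank. Restored ATP uptake would implicate chloride, even if oxonol V shows only a modest change in potential.

If recovery is poor, the replacement anion may also be interfering, so go back to sucrose and add only as much potassium salt as uptake tolerates, keeping osmolarity constant. Avoid sulfate and phosphate, which both inhibit uptake.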